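A hasty reader of pooled choice data would say that trained mice repeat their mistakes. Attentive mice actually tend to switch sides after an error, but spells of inattention, spent choosing one side, supply enough errors to reverse the average. Whenever distinct processes feed one number, that number may describe neither.

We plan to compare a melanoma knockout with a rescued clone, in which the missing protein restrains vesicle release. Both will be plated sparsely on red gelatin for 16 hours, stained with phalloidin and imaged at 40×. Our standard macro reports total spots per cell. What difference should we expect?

The macro merges spots under and away from cells, just as the mouse analysis merges attentive and inattentive trials. Our categories are visible, so no statistical model is needed to separate them, and we expect understatement rather than reversal. The knockout may well score higher, but a sharp distant increase could look like a modest general one.

Degradation away from cells probably arises from secreted, vesicle-borne protease, and can change far more than degradation underneath. Measure each as follows.

1. Match density and incubation time, and include a coverslip without cells to estimate false spots.
2. Threshold actin, fill holes, and classify spots blind as inside or outside the mask.
3. Report the percentage of degrading cells, inside spots per degrading cell, and outside spots per cell-free area, over at least three experiments.
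4. Track both lines on the same gelatin every 10 minutes for 16 hours. If the line with more distant spots is no faster, extra travel is an unlikely explanation.
5. Before crediting secretion, test conditioned medium and pelleted vesicles for the protease.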